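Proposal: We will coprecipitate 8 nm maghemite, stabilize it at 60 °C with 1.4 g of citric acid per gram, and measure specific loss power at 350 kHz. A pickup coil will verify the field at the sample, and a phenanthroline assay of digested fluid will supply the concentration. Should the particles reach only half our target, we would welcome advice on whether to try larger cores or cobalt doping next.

Review: Most readers would blame weak heating on a field below its nominal strength, but your pickup coil covers that.

My concern is that everything responding to one assay gets converted into an amount of active material. When inactive forms respond too, the amount comes out high, and a reagent blank cannot reveal it. Virologists meet this when they estimate particle release from the structural protein in culture fluid. A drug can raise that total while particle release collapses, probably because unassembled protein also leaves the cells and is counted.

Your counterpart to the unassembled protein is iron etched off by warm citric acid. It stays in the fluid as complexes and ultrasmall fragments, develops full colour after digestion, and contributes negligible heat. Under your conditions it is often about half the iron, enough to explain the entire shortfall. You could abandon particles that already meet the target.

Before either new synthesis, recalculate heating per gram of magnetic oxide. Measure a frozen aliquot of the final fluid up to 5 T, subtract the diamagnetic background, and take the zero-field intercept of the high-field fit. Divide by the aliquot volume and the cores' specific magnetization, about 50 A·m²/kg if microscopy still shows 7–8 nm. Use this concentration for normalization, and compare 0.70 times its value with the phenanthroline result to report what fraction of the iron is magnetic.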